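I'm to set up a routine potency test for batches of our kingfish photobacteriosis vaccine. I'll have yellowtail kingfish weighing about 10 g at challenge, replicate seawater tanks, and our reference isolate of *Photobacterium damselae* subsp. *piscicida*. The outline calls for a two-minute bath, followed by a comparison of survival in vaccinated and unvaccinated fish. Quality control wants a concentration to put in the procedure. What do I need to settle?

I should write a tail cut into the procedure and only then pick a concentration. A potency test needs enough disease in controls to tell good batches from weak ones. With intact kingfish this small, two minutes in the bath kills some, but survival stays fairly high and doesn't consistently track dose between 10⁴ and 10⁷ colony-forming units per mL. The organism is poor at getting through skin and mucus, so searching that range would probably just waste fish. After a cut, mortality follows dose and is high at the upper end.

My order of work will be as follows.

1. I'll get ethical approval covering the wound and the challenge.
2. I'll reserve unvaccinated fish from the test cohort for dose finding.
3. Each will be anesthetized, given a single 1–2 mm scalpel cut on the tail, and immersed for two minutes at one of a series of concentrations.
4. From that series I'll choose a dose giving enough control disease, then challenge the batch groups and controls in the same way.

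I could mix marked groups so that tank differences don't look like batch differences. Low spread isn't established among freshly cut fish, though, so shared tanks will also get cut fish bathed in sterile seawater, which I'll test for the bacterium.

If the committee rejects wounding, I'll inject intraperitoneally. That needs its own titration, because tanks can disagree at low doses and a heavy dose can kill vaccinated fish too.

Quality control should know that either route can miss protection in the skin, and that how well a bath after wounding measures vaccine protection isn't established. My draft will specify anesthesia, cut and two-minute bath, with the concentration filled in from the cohort's titration.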